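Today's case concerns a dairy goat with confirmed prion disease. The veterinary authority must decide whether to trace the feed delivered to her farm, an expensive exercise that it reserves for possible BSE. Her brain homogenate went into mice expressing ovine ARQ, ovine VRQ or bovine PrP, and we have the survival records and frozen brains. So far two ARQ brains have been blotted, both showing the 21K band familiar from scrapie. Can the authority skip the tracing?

Only two brains have been typed, both from one line. Even genuine goat BSE gives 21K in some ARQ recipients, so keep tracing open and blot every positive brain separately. For each line, multiply the fraction positive by a score for positives' mean survival: 1.00 below 200 days, then 0.83, 0.67, 0.50 and 0.33 for successive hundreds, and 0.17 from 600. A VRQ value below both others suggests BSE. Evidence for this rule is thin, so compare reference BSE. Drop tracing only if efficiencies and blots both support scrapie.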